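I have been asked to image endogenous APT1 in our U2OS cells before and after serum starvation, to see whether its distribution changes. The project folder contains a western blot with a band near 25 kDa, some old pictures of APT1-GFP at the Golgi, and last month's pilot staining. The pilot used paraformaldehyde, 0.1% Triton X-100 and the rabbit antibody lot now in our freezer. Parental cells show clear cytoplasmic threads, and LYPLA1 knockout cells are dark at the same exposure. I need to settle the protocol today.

My first question is whether this antibody can see the native protein in fixed cells. Endogenous APT1 can blot well and still be invisible after Triton, probably because its epitope is masked. If the pilot had been blank, or equally bright in the knockout, I would try replacing permeabilization with denaturing retrieval in alkaline SDS followed by heat.

But the parental cells stain and the knockout cells do not. That is a genetically validated signal in my line with my antibody lot. Retrieval would risk cell loss and protein extraction for no clear benefit, so I will keep Triton.

1. I will grow fed and starved cells on glass coverslips, with knockout cells for each condition.
2. I will fix with paraformaldehyde exactly as in the pilot and wash three times in PBS.
3. I will quench for 10 minutes in 50 mM ammonium chloride and wash three more times.
4. I will permeabilize for 5 minutes in 0.1% Triton X-100, rinse, and block in BSA as before.
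5. I will keep the pilot's primary and secondary dilutions and times, washing three times after each. Mouse antibodies against TOM20 or GM130 will mark mitochondria or Golgi on parallel coverslips.
6. I will mount everything together and image at identical settings.

The threads are probably mitochondria, which TOM20 will settle. I will not adjust anything to match the old GFP pictures, since a fluorescent protein tag appears to shift APT1 toward the Golgi and plasma membrane. Labs have had mixed results with APT1 localization, so I should check the overlap myself. If starvation seems to move the protein, I will confirm that the new pattern is missing from starved knockout cells, then follow up by fractionation.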